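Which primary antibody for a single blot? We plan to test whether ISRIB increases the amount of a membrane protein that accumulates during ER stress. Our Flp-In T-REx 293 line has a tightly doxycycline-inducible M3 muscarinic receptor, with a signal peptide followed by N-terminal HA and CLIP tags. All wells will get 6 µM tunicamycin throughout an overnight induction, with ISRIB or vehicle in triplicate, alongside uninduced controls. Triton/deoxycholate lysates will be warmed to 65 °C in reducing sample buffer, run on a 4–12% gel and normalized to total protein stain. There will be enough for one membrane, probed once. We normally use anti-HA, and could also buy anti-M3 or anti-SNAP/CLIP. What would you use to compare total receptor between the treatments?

The receptor will be made entirely in tunicamycin, so I am comparing largely unglycosylated protein in both arms. I need an epitope whose detection stays proportional to receptor amount whether or not ISRIB is present.

A much lower tunicamycin dose would leave mixed glycoforms, but 6 µM should be on the plateau for blocking glycosylation. Stress can keep building overnight, though, and ISRIB loses its grip when eIF2α phosphorylation is very high. That could shrink the biological difference, but no antibody would restore it.

A long exposure could also start apoptosis, and ISRIB might change how much. That gives me pause, because HA contains a caspase cleavage site, and unequal tag loss could imitate a change in abundance. However, the signal peptide puts this tag in the ER lumen and later outside the cell, while caspases act in the cytosol. Only receptor that failed to enter the ER or was pulled back out should be exposed, and I expect that pool to be small and short-lived.

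Could the tag be lost or hidden otherwise? Signal peptidase should cut upstream of it. Its tyrosines could be sulfated in the Golgi, but ER-retained receptor would escape that, and I have no particular reason to expect a large difference between arms. Anti-SNAP/CLIP reports on the same end of the protein and would be untried here. Anti-M3 brings uncertain specificity to a membrane that can be probed only once, whereas the uninduced lanes will readily expose any familiar HA background.

The heating step concerns me more. Warming helps SDS unfold proteins, but toward boiling the benefit reverses as seven-helix receptors aggregate. At 65 °C, some receptor could move into dimers or a smear, especially with a long incubation. That would affect all three antibodies, and would mislead mainly if I measured only the monomer.

I would use the usual anti-HA, normalized to total protein as planned. I would keep the warming to about five minutes and quantify all the doxycycline-dependent signal from the monomer upward. I am fairly confident that this will compare total receptor fairly, though less sure that ISRIB will increase it.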